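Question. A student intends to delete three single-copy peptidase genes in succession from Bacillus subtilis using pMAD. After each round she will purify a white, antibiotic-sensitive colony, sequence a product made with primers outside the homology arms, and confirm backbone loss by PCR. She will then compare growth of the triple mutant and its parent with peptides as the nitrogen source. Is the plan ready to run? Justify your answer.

Model answer. The plan treats proof of removal from a particular place as proof of removal from the organism. These are different statements. However accurately one region is read, it says nothing about sequences outside it, and in a serial procedure whatever is missed early is inherited by every later stage.

Her sequencing covers the three native loci, and her other tests cover the vector. A peptidase gene lodged elsewhere would be invisible to all of them. If it were expressed, the supposed triple mutant could grow too well, and she might conclude that these enzymes matter little for peptide use.

The plan therefore needs an addition. During pMAD deletion, some clones gain a copy of the target at another locus even though the parent has only one. The mechanism and rate are unknown, but a knockout is not established until that possibility is excluded. She should retain several independent candidates per round and test each with a primer pair wholly within the deleted sequence, avoiding retained coding ends and regions common to the peptidases. The product must appear with parental DNA and be missing from both the candidate and the no-template control, while an unrelated locus amplifies from the candidate. Positives should be restreaked, retested with new DNA and discarded if still positive. She should do this after every round, and reconfirm all three deletions in the final strain before measuring growth.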